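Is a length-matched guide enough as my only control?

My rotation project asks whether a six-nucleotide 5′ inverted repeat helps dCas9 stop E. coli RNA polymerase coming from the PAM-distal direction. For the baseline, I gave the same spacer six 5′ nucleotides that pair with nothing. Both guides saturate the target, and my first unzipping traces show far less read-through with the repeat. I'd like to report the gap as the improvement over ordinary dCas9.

Add a guide with no extension, because your baseline is probably leakier than ordinary dCas9 and would exaggerate the improvement. The two extensions act in opposite directions. As polymerase rewinds the bubble, an unpaired tail seems to help the guide's 5′ end come away. A repeat that pairs with the displaced DNA strand ties the bubble together and resists this. Saturating the target protects against neither rewinding nor eviction.

Collect all three guides in replicate chambers with the same chase and GreB conditions. Correct each for starting occupancy, polymerases that never restart, and spontaneous protein loss, measuring dCas9 loss for each guide.

Report unmodified minus repeat read-through as the improvement. Report tailed minus unmodified separately as the cost of an unpaired extension. Little direct evidence exists on that cost, and its mechanism is inferred, so let a pilot set your sample size. Allow about 100 collisions per guide for 40% versus 60%, or about 390 for 40% versus 50%.

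Finally, reverse the target. All three guides should block almost completely when polymerase meets the PAM first.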